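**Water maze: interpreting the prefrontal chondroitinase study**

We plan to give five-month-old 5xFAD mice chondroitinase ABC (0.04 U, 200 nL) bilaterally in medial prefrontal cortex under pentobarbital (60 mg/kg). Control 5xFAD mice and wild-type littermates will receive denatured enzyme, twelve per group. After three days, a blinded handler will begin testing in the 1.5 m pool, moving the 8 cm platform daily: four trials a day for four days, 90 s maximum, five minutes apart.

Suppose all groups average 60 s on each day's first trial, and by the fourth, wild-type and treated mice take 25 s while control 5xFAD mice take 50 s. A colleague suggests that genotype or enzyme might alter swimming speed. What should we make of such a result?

Escape time is path length divided by speed, so the colleague's suggestion can be sized. To explain 50 s against 25 s over equal paths, control 5xFAD mice would have to swim half as fast. That handicap should also appear on the first trial, when no mouse knows the platform's position, yet every group averages 60 s, well below the cutoff. A fixed speed difference is therefore a poor explanation.

Handling could instead cause slowing within a session, since water chills mice and repeated swims tire them. However, all groups share the pool and schedule, and the slowing would have to be roughly twofold, reset daily and be prevented by a small prefrontal injection. That is unlikely, and tracked path lengths would expose it. Pentobarbital sedation should have cleared by three days, while needle injury, vehicle and foreign protein are matched by the denatured enzyme injections.

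The active enzyme does have broader effects than removing perineuronal nets, because it also digests diffuse matrix chondroitin sulfate and some hyaluronan. This limits claims about mechanism without undermining the behavioural comparison.

The result is best read as impaired spatial working memory, or rapid within-day place learning, in control 5xFAD mice, with prefrontal chondroitinase restoring performance to about the wild-type level. Treated and wild-type mice save 35 s across trials, against 10 s for controls, from the same starting point. Swimming speed is worth reporting but is unlikely to explain that difference.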